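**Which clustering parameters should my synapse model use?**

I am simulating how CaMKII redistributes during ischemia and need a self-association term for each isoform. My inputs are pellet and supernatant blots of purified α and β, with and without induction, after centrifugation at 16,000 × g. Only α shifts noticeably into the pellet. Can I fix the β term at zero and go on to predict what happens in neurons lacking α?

Don't set it to zero yet. That spin collects α clusters but misses most β clusters, which are probably smaller or less dense, so your model would inherit a false negative. Pre-clear pure β for 45 min at 100,000 × g, repeat the induction, then spin equal induced and non-induced volumes for 30 min at 100,000 × g, doing both spins at 4 °C. Compare their pellet/(pellet + supernatant) fractions, since the non-induced sample measures free holoenzyme background. Expect weaker but real β clustering, and remember that these fractions are not rate constants.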